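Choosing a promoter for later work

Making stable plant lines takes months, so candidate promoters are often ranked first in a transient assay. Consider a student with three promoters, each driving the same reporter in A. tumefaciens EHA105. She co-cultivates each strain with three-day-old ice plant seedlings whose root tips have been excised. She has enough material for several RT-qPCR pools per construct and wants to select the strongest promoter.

A ranking is meaningful only in tissue that takes up and expresses the constructs. It seems natural to sample beside the cut, but this strain expresses mainly in the cotyledons of young ice plants, leaving roots unstained by GUS. Excision increases the transformation rate without predicting the site. Root measurements could thus rank background noise, and the student should compare cotyledons.

Because the supporting evidence is limited, she first stains whole seedlings given an intron-containing GUS control, which bacteria cannot splice, to confirm the location. After two days of co-cultivation and one of recovery, she removes, blots and freezes the experimental cotyledons. Each pool needs the target mass divided by the mass of one pair, within column capacity, and about three quarters of its seedlings should express there. She normalizes reporter RNA to a plant reference, includes no-RT and plasmid controls, and compares independent pools.

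The result ranks the promoters in cotyledons only. A root-specific promoter could score poorly and would need a delivery method shown to work in roots.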